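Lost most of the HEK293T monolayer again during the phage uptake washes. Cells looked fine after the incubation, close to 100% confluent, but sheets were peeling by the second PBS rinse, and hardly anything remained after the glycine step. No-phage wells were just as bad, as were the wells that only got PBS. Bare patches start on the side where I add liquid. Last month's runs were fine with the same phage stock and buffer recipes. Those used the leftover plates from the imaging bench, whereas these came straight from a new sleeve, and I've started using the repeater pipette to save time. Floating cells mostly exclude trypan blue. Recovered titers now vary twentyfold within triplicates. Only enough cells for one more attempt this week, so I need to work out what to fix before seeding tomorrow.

Most likely the imaging plates were coated and the new ones aren't, with the repeater jet starting the peeling. Live cells lifting from the addition side, even with PBS alone, point to weak attachment and shear. Full confluence makes it worse because HEK293T come away as a sheet. With one attempt left, fix all three.

Today, ask what the imaging plates were and check that the new sleeve is tissue culture treated. Use the old type if available. Otherwise, coat with 0.1 mg/mL poly-D-lysine for an hour, rinse three times with sterile water and dry. Seed for 70 to 80% confluence at assay, ideally allowing 48 hours to attach.

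Put the repeater away and run liquid slowly down the wall with a P1000. Use PBS containing calcium and magnesium, remove it by hand and keep the glycine rinses brief. Include coated cell-free wells with phage, since coating can raise background binding.

Seed two spare wells and take them through the entire wash sequence before adding phage to the rest. If they still peel, do the incubation as planned, then lift the cells and wash in suspension, spinning at 300 g for three minutes, counting spins toward acid exposure and changing tubes before lysis. Either way, normalize titers to the cells remaining, as uneven loss probably explains your twentyfold spread.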